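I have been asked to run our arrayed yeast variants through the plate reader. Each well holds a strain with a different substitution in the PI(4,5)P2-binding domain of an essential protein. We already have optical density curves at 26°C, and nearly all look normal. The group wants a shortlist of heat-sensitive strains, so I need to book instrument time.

The usual design adds one run at 37°C, which assumes that growth only worsens with heat. A lipid-pocket mutant can stall at 35°C and recover at 37°C, possibly helped by a heat-driven rise in PI(4,5)P2. Frequent readings won't reveal a temperature I skipped. I'll run the entire array at 26, 35, and 37°C before shortlisting, with wild type on each plate and well temperatures checked. Any variant that grows cool but fails in either warm run stays. The evidence for reversal is narrow, so I'll confirm any apparent case from fresh cultures.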